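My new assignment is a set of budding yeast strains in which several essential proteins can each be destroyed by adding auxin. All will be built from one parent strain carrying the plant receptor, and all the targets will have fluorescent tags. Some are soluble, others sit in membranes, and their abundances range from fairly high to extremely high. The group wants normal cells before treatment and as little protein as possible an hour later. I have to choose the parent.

It would be easy to size the receptor supply for the most abundant target and give every strain TDH3-driven receptor. That assumes an excess is harmless. In fact, very strong expression can raise degradation without auxin and make induced depletion less complete. It does not even rescue the most abundant proteins, which are probably replenished by synthesis as they are destroyed. My parent will therefore carry integrated OsTIR1(F74G) under ADH1, a moderate level at which receptor is no longer limiting.

Each target gets mIAA7, or AID* as a second choice, on an end exposed to the cytosol or nucleoplasm. I also need each tagged protein in a receptor-free strain, giving signal N, and one untagged strain, giving background B.

Growing cultures then receive 0.5 µM adamantyl-auxin, with readings at 0, 15, 30, 60, 90 and 120 minutes. From the signal F, I get two separate numbers. Loss before treatment is 1 − (F(0) − B)/(N − B), and the share surviving treatment is (F(t) − B)/(F(0) − B). The second number alone would hide a strain that started out depleted.

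I should judge each curve by the protein's abundance. Around the 80th to 90th percentile, roughly 90% can disappear in half an hour and over 95% in an hour, so a plateau above 10% needs attention. The top 5% may take two hours or more, and the very highest may lose only 10–50%. Up to 5 µM auxin might help those slightly.

For a disappointing strain, my first comparison will be ADH1 against the weaker RNR1, choosing by residual protein at one hour and acceptable starting levels. For intolerable basal loss, I will switch to GEM-GAL control and briefly pre-induce with 800 nM estradiol. The guidance comes from a handful of abundant proteins in W303, so any scarce target added later will need its own promoter comparison.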